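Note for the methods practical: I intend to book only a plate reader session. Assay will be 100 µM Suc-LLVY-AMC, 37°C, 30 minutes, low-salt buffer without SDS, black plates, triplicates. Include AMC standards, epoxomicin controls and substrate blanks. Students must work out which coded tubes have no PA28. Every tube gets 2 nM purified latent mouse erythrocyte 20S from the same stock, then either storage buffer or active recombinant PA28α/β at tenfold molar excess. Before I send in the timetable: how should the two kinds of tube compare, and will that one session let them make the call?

Latent 20S keeps its entry gate mostly closed, so Suc-LLVY-AMC reaches the active sites slowly. PA28α/β opens that gate without needing ATP, and a tenfold excess, 20 nM, should occupy enough of the proteasome to raise the rate substantially. I would expect at least several-fold stimulation, quite possibly tenfold or more, depending on how latent the stock is.

Could anything besides gate opening separate the tubes, or make them look alike? They share one 20S stock at one concentration, so its age and handling affect them equally. Salt and glycerol arriving with the activator could alter peptidase activity, but the other tubes receive storage buffer and so get the same additions. The PA28 tubes do contain more protein, which might reduce loss of dilute proteasome to the plastic. That would push in the same direction as activation, so it would not mislead a student sorting tubes. A recombinant preparation could also bring in a host peptidase, but its activity should survive epoxomicin, and that control is already included.

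The gap would narrow if the unactivated proteasome were already open. SDS is the usual cause in this assay, and it has been left out. Some spontaneous opening in low salt is possible, but the stock is latent and the activator is known to be active, while low salt also favors their association. I see little reason for the baseline to approach the activated rate.

As for the reader, even one turnover per second at 2 nM gives 3.6 µM AMC in 30 minutes, which is easily measured and leaves most of the substrate intact. A much faster reaction might curve late, but would still be obviously high. The blanks account for free AMC, the standards establish the usable range, and triplicate pipetting scatter should be far smaller than the separation.

The tubes without PA28 should be the distinctly low group, somewhat above the blanks and inhibited wells. One plate reader session should let the students identify them, so I would send in the timetable as planned.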